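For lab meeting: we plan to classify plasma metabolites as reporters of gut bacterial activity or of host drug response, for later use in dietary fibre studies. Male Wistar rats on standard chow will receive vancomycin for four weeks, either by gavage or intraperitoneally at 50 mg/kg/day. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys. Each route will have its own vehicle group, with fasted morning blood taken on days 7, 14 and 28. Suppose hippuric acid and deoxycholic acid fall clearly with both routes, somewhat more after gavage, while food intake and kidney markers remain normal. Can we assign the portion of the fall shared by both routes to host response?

The subtraction would work if injection exposed only the host, and if both routes produced a comparable host response. We already have trouble with the second condition: oral vancomycin is barely absorbed, so the routes share very little systemic exposure. A direct systemic drug effect should be much larger after injection, yet we see the larger fall after gavage.

We can set aside some other explanations. Matched vehicle groups cover handling and vehicle effects, fasted morning sampling limits meal and circadian variation, and normal intake argues against a reduced supply of dietary precursors. Kidney markers are normal, and impaired clearance would tend to raise hippurate anyway.

Now we need to ask whether injected vancomycin leaves the gut bacteria alone. Mainly renal clearance still allows some drug to enter the intestine through bile or across the gut wall. A 300 g rat receives 15 mg daily. If we suppose that just 1% reaches roughly 10 g of gut contents, we get about 15 µg/g, against inhibitory concentrations of around 1 µg/mL for many susceptible Gram-positive bacteria. That fraction is a guess, but it shows how little is needed, and poor absorption would keep the drug in the lumen once it arrived.

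The metabolites point the same way. Deoxycholic acid is made by vancomycin-sensitive bacteria that dehydroxylate cholic acid, while hippurate depends heavily on microbial production of benzoate before host conjugation. Suppressing those bacteria by both routes, more strongly by gavage, would give exactly our pattern. A host contribution remains possible, but this comparison cannot measure it.

So we cannot assign the shared fall to the host, and doing so carries a serious risk of discarding good bacterial reporters before the fibre studies. We should treat the injected group as potentially gut-exposed, and measure faecal vancomycin and bacterial community composition in all groups before using route to classify any metabolite.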